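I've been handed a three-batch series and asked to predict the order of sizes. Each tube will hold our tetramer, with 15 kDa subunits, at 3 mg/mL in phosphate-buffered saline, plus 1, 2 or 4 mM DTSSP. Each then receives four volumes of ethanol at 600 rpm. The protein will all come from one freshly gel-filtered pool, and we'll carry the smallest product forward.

Old aggregates could seed differences between tubes, but a single freshly purified pool takes care of that. The thing I need to think about is that the dose being varied acts during growth. It's natural to picture a fixative as a brake, yet among units still jostling together it can also act as glue, probably by keeping neighbours from drifting apart again.

Multiplying concentration by subunit mass and dividing by protein concentration, I get 5, 10 and 20 DTSSP molecules per subunit, all available as the ethanol crowds the protein. I expect the 1 mM batch to be smallest and the 4 mM batch largest. I can't say by how much, as there's no established figure for growth per dose. Picking the winner would still leave us with needlessly large particles.

Since DTSSP during desolvation pushes size up, the best candidate is missing from the series. I'll add a fourth tube with none, pellet its particles at 15,000 × g for 15 minutes, and sonicate them into amine-free buffer. They'll get 5 mM DTSSP there, for an hour at 4 °C, followed by a Tris quench. I'll size all four in the same buffer and, provided that recovery holds up, expect to carry that one forward.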